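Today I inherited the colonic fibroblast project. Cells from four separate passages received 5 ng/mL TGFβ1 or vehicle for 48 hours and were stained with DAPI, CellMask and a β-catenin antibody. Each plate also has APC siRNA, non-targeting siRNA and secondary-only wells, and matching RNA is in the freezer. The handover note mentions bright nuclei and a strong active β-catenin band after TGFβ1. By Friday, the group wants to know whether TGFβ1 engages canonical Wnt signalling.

Neither observation in that note settles it. TGFβ can build up β-catenin across a whole fibroblast, nuclear and dephosphorylated pools included, while Wnt transcription stays uninduced. Scoring nuclei alone could make TGFβ1 and APC knockdown look alike. What should separate accumulation from activation is how each nucleus compares with its own cytoplasm.

First I need masks. DAPI gives me the nucleus, CellMask gives me the cell, and the difference is cytoplasm. I'll extract mean β-catenin from both regions, then measure those regions in secondary-only cells for backgrounds. Skipping that correction would squeeze ratios towards one, most strongly in the dimmer cells.

The number that matters, cell by cell, is (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). If both corrected signals double, it stays put. I'll take a median per condition per passage, make paired comparisons with vehicle, and plot the two intensities next to it.

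I'll look at APC against non-targeting siRNA first. True activation adds cytoplasmic protein too, so this tells me whether my ratio responds and on what scale. There's no universal threshold to borrow.

Then I'll turn to TGFβ1. If nuclear signal and ratio both climb, activation is supported. If everything brightens but the ratio is level or slips, my answer is accumulation without nuclear enrichment. Should the treated cells have spread, I'll see whether a perinuclear ring gives the same verdict.

The evidence behind this is largely from a single line and time point, and labs disagree, so our cells need their own check. I'll verify that serum was matched and run AXIN2 on the frozen RNA. LEF1, TCF7 and collagen I won't help, since TGFβ can raise them regardless. On Friday I'll also explain that a weak or earlier, short-lived response could have escaped us.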